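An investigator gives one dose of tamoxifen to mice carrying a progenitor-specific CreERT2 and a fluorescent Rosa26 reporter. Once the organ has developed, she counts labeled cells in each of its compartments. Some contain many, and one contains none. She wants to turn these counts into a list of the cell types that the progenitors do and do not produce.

Suppose N driver-expressing progenitors supply a compartment, and each independently recombines its reporter with probability p during the pulse. The expected number of labeled founders is Np, and the probability of none is (1 − p)^N, approximately exp(−Np) for small p.

Brightness appears nowhere in this expression, because it matters only after recombination. Yet p can differ more than tenfold between Rosa26 reporters. With Wnt2-CreERT2, it is much higher for dim R26R-EYFP than for bright mTmG. Reducing Np from 3 to 0.3 raises the chance of an empty compartment from about 5% to about 75%, while compartments with many founders still glow.

To distinguish a small p from a true absence, change the reporter while holding everything else steady. Breed driver heterozygotes to EYFP/mTmG mice, and compare labeled fractions of live cells within several litters. Then search the empty compartment using the more efficient reporter, amplified with anti-GFP.

Measure the ranking anew for each driver, and expect differences to narrow near saturation. Because p remains below one, labeled fractions are lower bounds.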